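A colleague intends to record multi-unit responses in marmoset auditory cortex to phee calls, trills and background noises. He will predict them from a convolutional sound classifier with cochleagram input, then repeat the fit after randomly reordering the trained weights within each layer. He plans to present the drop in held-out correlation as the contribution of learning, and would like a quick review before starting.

A quick subtraction could credit learning with a gap that partly comes from the reordering itself. In squirrel monkeys, a cochleagram-input ResNet50 with shuffled weights predicts spiking less well than a newly initialized one, and the deficit is much greater for vocalizations. The effect is not established in marmosets or other architectures, but this call-heavy design is close enough to take it seriously.

He should instantiate the classifier from its defaults under several seeds, importing none of the learned weights, biases or normalization statistics. Fixed preprocessing and the readout procedure should stay the same. Learning's contribution is then the trained correlation minus the average for these fresh copies. A linear fit to a strong cochleagram belongs in the same figure.

If he wants to retain the reordered version, he can apply one cross-validated, time-lagged ridge regression to the input and both controls' layers. Fresh early layers far below the input call for inspecting preprocessing, activations and regularization first. After that, reordering can stay if the controls agree within seed variation for every reported layer and sound set. Otherwise, he should use the fresh copies.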